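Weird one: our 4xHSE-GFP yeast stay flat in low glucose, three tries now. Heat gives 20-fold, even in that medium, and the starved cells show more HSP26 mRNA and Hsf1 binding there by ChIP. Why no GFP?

My bet is promoter context: Hsf1 activation in low glucose is target selective, so synthetic HSE reporters can respond strongly to heat yet miss starvation. HSP26 also gets help from Msn2/4 through stress elements your reporter lacks. This blind spot isn't universal, so check yours: run GFP and HSP26 RT-qPCR at 0, 15, 30 and 60 minutes, with a heated control.

1. If GFP mRNA stays flat, the bare HSEs probably aren't enough. Switch to Hsp26-GFP or Btn2-GFP at the native locus, and compare an HSE-mutated version and an msn2 msn4 strain, since binding alone doesn't prove Hsf1 drives the induction.
2. If GFP mRNA rises, starvation is probably limiting translation. Your heat control makes this less likely, unless you heated before starvation set in. The HSP26 promoter and leader should help here too, or simply use mRNA as your readout.

Normalise to SCR1, because ACT1 mRNA falls during starvation.

Keep your 4xHSE strain, since those fusions can miss peroxide. Pilot both types against each stress, without requiring them to agree.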